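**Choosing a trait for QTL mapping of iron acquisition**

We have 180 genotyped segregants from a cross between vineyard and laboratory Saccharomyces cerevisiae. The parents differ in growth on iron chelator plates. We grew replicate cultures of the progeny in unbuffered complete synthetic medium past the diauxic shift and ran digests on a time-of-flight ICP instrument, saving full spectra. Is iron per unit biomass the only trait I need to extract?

**Best answer:** Map molybdenum as well as iron and copper, each as a separate trait. When nutrients are plentiful, an iron uptake defect can increase Mo yet leave Fe, Cu, Co, Mn and Zn indistinguishable from normal. An iron-only scan could then miss your locus. In other conditions Fe or Cu does decline, which is why you should retain both.

Support for an isolated Mo increase is sparse and comes from deletions, so natural alleles may behave differently. Check that Mo is comfortably above your blanks, and that it climbs in FET3, FTR1 and CTR1 knockouts and an iron-limited parent processed your way.

Next, remove biomass and plate effects, average the replicates, and run the scans with permutation thresholds. Follow any allele associated with more Mo, less Fe or less Cu.

Under a Mo peak, prioritize iron acquisition and copper supply genes. Score carriers for chelator sensitivity, iron-regulon activation and correction by either metal. The principal alternative is impaired mitochondria, so look for reduced K and Mn and for poor glycerol growth that supplements cannot fix.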